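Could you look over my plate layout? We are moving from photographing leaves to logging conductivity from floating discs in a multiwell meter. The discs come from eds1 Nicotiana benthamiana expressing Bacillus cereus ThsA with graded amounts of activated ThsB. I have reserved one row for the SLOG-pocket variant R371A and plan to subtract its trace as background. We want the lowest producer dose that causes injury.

Conductivity rises when damaged cells release ions, whatever switched on the enzyme that damaged them. Because the SLOG domain seems to keep ThsA restrained, a pocket mutant such as R371A can kill without ThsB. Subtracting its trace could therefore cancel the injury you want to detect.

Give your first plate to R371A alone and wild type alone, alongside inactive N112A, empty vector and a constitutive NADase. Add both test enzymes with active ThsB and with its catalytic-glutamate mutant. Start each construct at OD600 0.4, keep the total at 0.8 with empty vector, and dilute ThsB to doses that neither deplete NAD+ nor kill alone.

Log conductivity from day three and inspect intact patches on days five to six. Also collect tissue at about 40 hours for NAD+ and immunoblots, since partial depletion may cause no leakage. If unstimulated R371A lowers NAD+ further than equally abundant wild type, treat it as autoactive. The N112A R371A double mutant should be harmless.

For your dose curve, subtract wild-type ThsA with the matching dose of dead ThsB.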